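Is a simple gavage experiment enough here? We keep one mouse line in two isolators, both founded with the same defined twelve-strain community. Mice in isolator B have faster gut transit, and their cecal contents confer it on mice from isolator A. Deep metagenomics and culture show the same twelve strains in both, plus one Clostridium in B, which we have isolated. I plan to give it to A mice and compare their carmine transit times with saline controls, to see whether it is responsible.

Yes, go ahead. Testing a lone isolate in unaffected mice can mislead when the donor community contains partners that the recipients lack. Whole contents then work because they carry the partners along, while the pure culture fails. That is a real concern with germ-free recipients or mice from another vendor, and it is the reason to screen in antibiotic-treated mice from the affected colony.

Your A mice, however, already carry every other member of the B community. Adding the Clostridium recreates the donor's full membership, so no partner can be missing. An antibiotic would only disturb a well-matched background.

Randomize A mice to the isolate or saline, house the groups separately with several cages each, and measure B mice alongside as the reference for the full trait. Confirm colonization by fecal qPCR, and time the carmine blind to group. If transit speeds up toward the B value, you have your cause. If the strain establishes at its usual abundance and nothing changes, take that negative seriously.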